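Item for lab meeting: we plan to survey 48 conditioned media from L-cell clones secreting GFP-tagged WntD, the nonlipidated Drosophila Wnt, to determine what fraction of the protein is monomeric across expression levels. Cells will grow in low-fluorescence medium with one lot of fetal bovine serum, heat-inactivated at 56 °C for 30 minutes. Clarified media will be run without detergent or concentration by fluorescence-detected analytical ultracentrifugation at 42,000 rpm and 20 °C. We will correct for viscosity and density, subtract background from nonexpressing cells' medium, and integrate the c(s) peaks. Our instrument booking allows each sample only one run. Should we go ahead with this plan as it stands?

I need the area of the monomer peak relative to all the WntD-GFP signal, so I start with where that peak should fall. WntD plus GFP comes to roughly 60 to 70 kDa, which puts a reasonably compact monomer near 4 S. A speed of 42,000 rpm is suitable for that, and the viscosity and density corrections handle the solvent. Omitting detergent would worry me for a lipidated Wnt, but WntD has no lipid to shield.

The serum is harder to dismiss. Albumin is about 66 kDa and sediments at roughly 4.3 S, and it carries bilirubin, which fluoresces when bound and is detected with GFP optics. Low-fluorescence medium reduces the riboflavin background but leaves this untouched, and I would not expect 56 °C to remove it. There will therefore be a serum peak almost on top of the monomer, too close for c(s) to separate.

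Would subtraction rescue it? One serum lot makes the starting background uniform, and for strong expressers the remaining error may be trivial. For weak expressers, what matters is whether the blank matches the samples. It contains the same serum at the same concentration, heated in the same way and conditioned by nonexpressing cells, so it measures the very peak I need to remove. Small residual differences will make the faintest clones less precise, but I have no particular reason to expect them to track expression.

Could the serum change the state of WntD itself, which no subtraction would fix? Heating at 56 °C can damage serum proteins, and that might matter for a Wnt that relies on a carrier such as afamin to cover its lipid. WntD has no lipid to cover, so its monomer fraction should not depend on whether that carrier survives. The fusion is also secreted after the heating and never experiences it. I see nothing to gain from unheated serum or added carrier.

The risk of a distorted distribution is small, even with one run per sample. I would go ahead with all 48 media as planned, subtracting the matched background and integrating the c(s) peaks.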